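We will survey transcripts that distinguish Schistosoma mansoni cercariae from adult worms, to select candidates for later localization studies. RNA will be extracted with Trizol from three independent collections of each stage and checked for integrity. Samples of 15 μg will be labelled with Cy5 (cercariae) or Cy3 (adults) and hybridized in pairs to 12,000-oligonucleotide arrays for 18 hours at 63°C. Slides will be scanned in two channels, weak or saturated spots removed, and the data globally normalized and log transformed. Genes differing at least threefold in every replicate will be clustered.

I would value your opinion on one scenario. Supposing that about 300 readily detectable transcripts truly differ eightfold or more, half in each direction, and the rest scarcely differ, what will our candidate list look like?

The first thing I notice is that cercariae always get Cy5 and adults always get Cy3, so any transcript-specific dye preference will repeat in all three pairs. Global normalization removes the overall imbalance between channels, but leaves sequence-dependent and intensity-dependent effects. Could those populate the list?

To admit an unchanged transcript, the bias would have to reach about threefold on every array. To hide a true eightfold difference, it would have to pull the other way by about 2.7-fold. As a rough estimate, residual dye effects are usually under 1.5-fold and occasionally near twofold, with the worst behaviour among faint or saturated spots, which are being removed. Even a twofold opposing bias leaves an eightfold change reading as fourfold. I would therefore expect some distorted ratios, but few changes in membership. Normalization itself should be sound, since only 2.5% of the probes change and they are balanced in direction.

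I also wonder about losing real differences through ratio compression or filtering. Background can shrink an eightfold ratio, but readily detectable transcripts have a fair margin above a threefold cutoff, so losses should mainly be among the dimmer ones. A strongly stage-specific transcript may be faint in one channel, so I would define weak spots as those weak in both.

I expect your list to contain most of the 300 true transcripts, split roughly evenly between cercaria-enriched and adult-enriched, with few false entries. Some will drop out through saturation or one poor replicate, and clustering should give two clear, opposing groups. A dye swap would refine the fold changes, but the design as it stands should give you a good set of candidates for localization.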